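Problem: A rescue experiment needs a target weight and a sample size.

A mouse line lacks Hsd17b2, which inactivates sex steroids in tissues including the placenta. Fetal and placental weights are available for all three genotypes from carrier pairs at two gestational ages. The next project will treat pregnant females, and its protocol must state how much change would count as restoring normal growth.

Solution: Establish normal growth before calculating anything. Wild-type siblings are the tempting target, but they share a carrier mother and a uterus containing mutant placentas. If the entire litter is affected, a treatment could erase the sibling difference while leaving every fetus abnormal.

Breed wild-type pairs at the same time as new carrier pairs, matching colony, age and parity. For each gestational age, estimate means for nulls (N), their wild-type siblings (S) and fetuses of wild-type pairs (W). Keep heterozygotes separate. N − S is the fetal genotype effect, S − W is the shared effect, and N − W is the gap that complete rescue must close.

Fit cross, genotype, sex and litter size, with litter as a random effect. Calculate the number of dams from the improvement sought and the variance between litters.

Shared effects are not established for every line. If S − W lies tightly around zero, siblings provide an adequate target. If the groups differ, check mating times and litter sizes, report both, and include wild-type pregnancies in the rescue experiment.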